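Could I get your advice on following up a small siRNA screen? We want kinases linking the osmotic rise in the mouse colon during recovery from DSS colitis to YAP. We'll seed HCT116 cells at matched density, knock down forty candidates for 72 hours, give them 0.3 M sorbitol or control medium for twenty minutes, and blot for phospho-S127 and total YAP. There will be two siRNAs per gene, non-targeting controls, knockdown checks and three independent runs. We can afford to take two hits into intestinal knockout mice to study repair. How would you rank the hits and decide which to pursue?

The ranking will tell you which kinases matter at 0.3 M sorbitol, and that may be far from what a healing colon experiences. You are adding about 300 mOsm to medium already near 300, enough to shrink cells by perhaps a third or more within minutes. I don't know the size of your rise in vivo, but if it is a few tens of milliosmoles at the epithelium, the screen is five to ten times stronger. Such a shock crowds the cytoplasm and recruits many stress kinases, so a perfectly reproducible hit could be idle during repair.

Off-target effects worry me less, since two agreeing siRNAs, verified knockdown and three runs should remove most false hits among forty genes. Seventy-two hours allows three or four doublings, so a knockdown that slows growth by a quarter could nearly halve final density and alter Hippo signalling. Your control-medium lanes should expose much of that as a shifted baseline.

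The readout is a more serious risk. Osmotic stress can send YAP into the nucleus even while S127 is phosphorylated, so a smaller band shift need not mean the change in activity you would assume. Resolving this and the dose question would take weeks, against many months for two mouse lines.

The order of that work matters, because a later test can remove irrelevant hits but cannot restore candidates already discarded. Which dose should do the discarding? It should be the one the tissue sees, so measure colonic contents from recovering and uninjured mice, and add about 1 mM sorbitol for each mOsm/kg of difference.

Expect something near 0.1 M. At that level YAP phosphorylation can fall, although at 0.3 M it tends to rise through other kinases. Neither that figure nor the reversal can be reasoned out, and both come from only a small amount of experimental data. Findings vary among labs, so establish the direction in HCT116 with a short titration spanning both doses.

Then screen all forty at the colon's dose, ranking by how much the weaker siRNA removes the phospho-S127 response. Pursue the best two that also control nuclear YAP there. If control cells show no response at that dose, hold off on the mice.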